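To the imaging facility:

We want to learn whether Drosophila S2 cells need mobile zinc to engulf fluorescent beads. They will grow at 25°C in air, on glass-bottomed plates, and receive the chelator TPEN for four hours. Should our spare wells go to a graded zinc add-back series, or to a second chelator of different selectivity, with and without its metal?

Reply: Your conclusion depends on the difference made by one inhibitor. Such differences include whatever the inhibitor does to related processes. Autophagy researchers meet this when long exposure to a lysosome blocker changes reporter spot counts even in cells incapable of autophagy, possibly through other disturbances.

For you, the related process is copper binding. If engulfment needs copper, you would overestimate its need for zinc. I can only suspect this in S2 cells, but the chemistry is established: in air, TPEN pulls Cu(I) from strong ligands and holds it as Cu(II). Added zinc occupies TPEN and protects copper too, so rescue cannot separate them.

Take the second option, using PSP-2, which enters cells and selectively binds Cu(I). Plate vehicle, TPEN, PSP-2 and PSP-2 with equimolar Cu(I) together, after a viability pilot that includes the loaded complex. Confirm which metals fall by ICP-MS. If PSP-2 mimics TPEN and copper loading cancels that, you cannot credit zinc.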